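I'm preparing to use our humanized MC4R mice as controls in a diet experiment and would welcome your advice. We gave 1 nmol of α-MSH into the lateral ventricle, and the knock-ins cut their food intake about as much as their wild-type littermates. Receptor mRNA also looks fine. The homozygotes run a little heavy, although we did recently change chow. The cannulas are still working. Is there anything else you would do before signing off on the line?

I would repeat the test with far less α-MSH. Your result shows that the receptor can respond, but a nanomole can produce full suppression even when potency has fallen roughly tenfold. Such a loss could explain the extra weight, so compare growth with littermates on the same chow.

Step down three- to fivefold at a time in wild-type mice to find the smallest dependable dose. Then compare genotypes with vehicle, that dose, and five times more of the same peptide. Try 40 and 200 pmol initially, delivered in 2 µL at 20 and 100 pmol/µL. Those figures are not well established, so trust your own titration.

Inject two hours before lights-off, record five-hour intake as a fraction of each mouse's baseline, and test the genotype-by-dose interaction.

If the knock-ins lag at the small dose and catch up at the larger one, they are less sensitive and cannot be treated as normal. Raise the small dose if littermates ignore it, and reduce it if every mouse still responds maximally.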